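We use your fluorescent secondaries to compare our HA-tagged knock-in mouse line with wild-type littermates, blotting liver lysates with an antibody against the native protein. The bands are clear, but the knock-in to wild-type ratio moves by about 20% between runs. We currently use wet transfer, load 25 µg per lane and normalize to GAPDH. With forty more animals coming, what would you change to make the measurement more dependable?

I'd replace GAPDH with total protein normalization and check that your load is in the linear range. At 25 µg of liver lysate, GAPDH often stops tracking the amount loaded, even with no saturated pixels, and it can vary with feeding state.

1. Run a dilution series first. Load pooled lysate at 2.5, 5, 10, 20 and 40 µg, and choose an amount where both target and total protein respond proportionally, often 10 to 15 µg.
2. Image a fluorescent total protein stain before blocking. Use low-fluorescence PVDF or nitrocellulose, and detect your target near 800 nm if possible, where background is lowest.
3. Put a common reference on every gel. Make enough single-use aliquots of pooled lysate for the whole study, load two lanes per gel, and express each normalized sample relative to their mean.
4. Balance the gels. Alternate genotypes and keep littermates together so that uneven transfer cannot mimic a genotype effect.
5. Standardize the samples. Collect the same lobe at the same time of day, avoid the fat layer after spinning, measure protein by BCA and store aliquots at −80 °C.
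6. Fix the blotting conditions. Keep your wet transfer, with fresh, cold buffer, and use one lot of each antibody, freshly diluted, with consistent scan settings and background subtraction.
7. Run each animal on two separate gels. Average the results, count the animal as your replicate, and account for litter in the analysis.

Before the cohort arrives, run three existing lysates per genotype on three different days. Ratios agreeing within about 10% are a reasonable goal. If they still wander, put a short standard curve on every gel, or consider an ELISA or targeted mass spectrometry if you need to resolve smaller differences. If the ratio settles below one, confirm it by immunostaining or mass spectrometry before calling it lower abundance, since even a small tag can sometimes reduce detection on a blot.

If your primary is a mouse antibody, include a secondary-only strip, because residual blood gives variable IgG bands near 50 and 25 kDa. Perfusing with PBS reduces them.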